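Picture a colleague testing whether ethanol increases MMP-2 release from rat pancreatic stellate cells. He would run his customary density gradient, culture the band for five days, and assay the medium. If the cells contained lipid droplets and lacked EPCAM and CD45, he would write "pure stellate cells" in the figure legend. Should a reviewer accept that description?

Secretion data pool every cell that crosses into the gradient band and grows. In young female mice, such cultures include mesothelial cells, which generally lack EPCAM and CD45 and so escape his checks. Whether rat cultures do too is unsettled, making his purity unknown. He should stain a sister culture on collection day for mesothelial GPM6A and a rat fibroblast marker, with rat mesothelium as a positive control, and count both against all nuclei. The reviewer should ask him to replace "pure" with those two percentages.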